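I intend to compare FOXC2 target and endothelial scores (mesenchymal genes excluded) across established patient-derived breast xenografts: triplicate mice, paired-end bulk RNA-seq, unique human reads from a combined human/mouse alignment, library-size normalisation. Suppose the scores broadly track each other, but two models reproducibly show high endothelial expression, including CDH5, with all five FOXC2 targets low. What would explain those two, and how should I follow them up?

Most likely, the tumour cells in those two models express an endothelial-like programme without high FOXC2 activity, which suggests another route to that state.

Mouse vessels are rich in Cdh5, so could host reads explain it? Many would have to align uniquely to the wrong species. Human and mouse coding sequences differ by roughly 15%, giving a typical read pair many distinguishing bases, and ambiguous pairs are discarded. The remaining leakage is too small to give high expression across a gene set, reproducibly and in just two models. The patient's own vessels are also an unlikely source, because mouse stroma replaces them during early passages.

I'll stain both models for human VE-cadherin, a human tumour marker and mouse CD31, to see which tumour cells express it and whether they line blood-carrying channels. I'll also measure FOXC2 protein and look for alternative drivers such as ERG, FLI1, SOX17 and FOXC1. If FOXC2 knockdown lowers endothelial genes in a model with both scores high but spares them in these two, that would establish their independence.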